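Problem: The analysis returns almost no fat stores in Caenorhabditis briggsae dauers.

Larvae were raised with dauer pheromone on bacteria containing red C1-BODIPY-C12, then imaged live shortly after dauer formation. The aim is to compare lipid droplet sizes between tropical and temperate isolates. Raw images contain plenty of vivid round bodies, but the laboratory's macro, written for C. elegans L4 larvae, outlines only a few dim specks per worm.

Most people first lower the detection threshold to collect more dim objects. That will not help if the macro rejects the vivid ones as gut granules. Such a rule suits late non-dauer C. elegans larvae, but in newly formed daf-2 dauers the bright bodies are mostly lipid droplets. That evidence is narrow and does not establish their identity in another species or in pheromone-induced dauers, so test your own animals.

1. Inspect the macro and suspend any upper intensity cutoff while you identify the bodies.
2. Standardise the cultures. Provide dye from L1, since dauers cannot feed, and sample isolates at the same developmental point, since droplet size can change around dauer entry. Establish the timing yourself, because the 48-hour schedule belongs to C. elegans daf-2 at 25°C.
3. Run the decisive comparison in dauers of that age. Obtain or make a mutant without gut granules in the same background, for example by disrupting the glo-4 orthologue, and confirm that its autofluorescent granules are missing. Image mutant and parent with the same dye and settings. An L4 control cannot settle this question.
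4. If the vivid bodies remain, gut granules contribute little, so retain them. If they disappear, they were probably granules, and you should size droplets by fixed staining. Use fixed staining too if no mutant is available.
5. Seek positive confirmation. Fixed BODIPY or Oil Red O should reproduce the pattern and any differences between isolates. A droplet protein such as CGI-58::GFP should outline the red bodies. ATGL-1::GFP is less dependable because its droplet location in C. elegans requires CGI-58. Labelled bodies should also float with the triglyceride-rich fraction when a lysate is ultracentrifuged.
6. Rerun the size comparison using the validated objects. State the species, stage, induction and labelling method, and revalidate for older dauers or another vital dye such as Nile Red.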